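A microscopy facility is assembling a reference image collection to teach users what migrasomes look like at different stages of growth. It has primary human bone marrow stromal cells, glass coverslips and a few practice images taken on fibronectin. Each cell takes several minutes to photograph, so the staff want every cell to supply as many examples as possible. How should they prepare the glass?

Migrasomes grow on fibres drawn out when membrane withdraws from an anchored point. Both crawling and edge retraction in stationary cells cause this. Therefore:

Count = formed by crawling + formed by stationary retraction − lost.

Choosing fibronectin for migration considers only the first term. Firmer anchorage could improve the other two, which probably explains why poly-L-lysine can yield more. So coat with poly-L-lysine at 5 µg/cm², fix at 24 hours and photograph all around each cell. Evidence for this ranking is limited, so check median counts against fibronectin.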